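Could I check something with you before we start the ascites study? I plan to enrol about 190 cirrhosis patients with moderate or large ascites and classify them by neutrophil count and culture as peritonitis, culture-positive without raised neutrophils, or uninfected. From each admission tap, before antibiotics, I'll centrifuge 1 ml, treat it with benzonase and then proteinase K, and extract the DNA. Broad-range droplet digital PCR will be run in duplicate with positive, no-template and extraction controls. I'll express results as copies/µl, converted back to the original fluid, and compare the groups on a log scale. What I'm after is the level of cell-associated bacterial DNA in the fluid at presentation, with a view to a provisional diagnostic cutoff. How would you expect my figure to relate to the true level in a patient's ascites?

The DNA of interest begins inside free bacteria or bacteria engulfed by neutrophils. Both sediment in an adequate spin, and intact membranes shield their DNA from benzonase. Free DNA is discarded or digested, as the aim requires. Proteinase K and the extraction then destroy the nuclease and release the protected DNA, which is counted as 16S copies.

One concern is that patients hold very different volumes of ascites, so the same total burden could give different concentrations. That would matter if the aim were the number of bacteria in the whole abdomen. Here the quantity sought is itself a concentration, as is the neutrophil count used for classification, so volume introduces no measurement error. Severalfold differences in volume are also likely to be small beside bacterial loads spanning orders of magnitude.

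A second concern is loss along the way. Benzonase can reach DNA in damaged cells, but sampling before antibiotics limits this, provided digestion precedes any freezing. Pellet handling and purification lose some material, and tough Gram-positive walls may open incompletely unless the extraction includes beads or wall-digesting enzymes. Losses of roughly twofold amount to 0.3 log and would shift a cutoff without erasing large group differences. Whole-cell Gram-positive and Gram-negative spikes would establish the recovery.

Finally, reagent-derived bacterial DNA adds a background. This matters for samples near the blank, including many uninfected ones, and the planned extraction controls will define that floor if carried through the enzyme steps.

The figure should therefore track the true concentration of cell-associated bacterial DNA, reading somewhat low through incomplete recovery and becoming uninformative near the blank. The plan is suitable for comparing the groups and deriving a provisional cutoff specific to this protocol, expressed as 16S copies per microlitre of fluid rather than live organisms. No correction for ascites volume is needed.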